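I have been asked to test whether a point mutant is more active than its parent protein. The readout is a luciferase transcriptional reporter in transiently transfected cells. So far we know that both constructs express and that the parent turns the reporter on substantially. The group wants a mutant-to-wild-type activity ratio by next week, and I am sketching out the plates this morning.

The customary plan is to transfect generously and read after 24 to 48 hours, but that can saturate the response and drag the ratio toward one. I could call two proteins equivalent when one is about three times as potent.

What I need is a measurement taken while both are still on the way up. I'll collect lysates around 9 hours from addition of the mix, starting at 100 ng effector plus 100 ng reporter in each well of a 24-well plate. I would try this even for a membrane protein acting far upstream, though not for a response that needs differentiation. Any spare material goes to a 24-hour dose curve, doubling from about 6 ng of effector until it flattens, with constant reporter and neutral filler DNA.

Induction is signal over the neutral control from that harvest, and the ratio is mutant induction over parent induction. I'll quote it separately for each dose and time, with a matching blot to check equal abundance.

Nine hours is a lightly tested starting point, and cell lines and reporters differ. Near-baseline readings will send me later, while flat, merged curves will send me earlier or to less plasmid.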